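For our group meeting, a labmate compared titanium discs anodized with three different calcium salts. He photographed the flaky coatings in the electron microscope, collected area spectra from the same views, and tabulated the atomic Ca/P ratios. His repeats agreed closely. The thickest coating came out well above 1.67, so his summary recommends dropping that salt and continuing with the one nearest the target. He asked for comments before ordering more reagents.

The rejected salt could be the best one. Rough coatings measured face-on may exceed their sectioned Ca/P by up to roughly 0.5, making apatite look too rich in calcium. Close repeats cannot reveal this bias, and it varies too much to subtract. Surface deposits and absorption of phosphorus X-rays are possible but unconfirmed causes.

He should keep all three candidates, record thin-film diffraction, and prepare perpendicular sections in conductive resin, polished with diamond and colloidal silica. Once images show intact edges, each recipe needs at least three line scans from the metal outward at 12 kV and 5,000–10,000×. About three points per micrometer suit thick coatings, and ten suit thin ones.

The deciding number is each scan's mean Ca atomic percent divided by its mean P atomic percent over the outermost 2 µm. That window must omit pores, resin, and inner titania, shrinking to 0.5 µm for coatings around 1 µm thick.

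His revised table should show means and spreads for both geometries. Sections may lose soluble calcium and have unproven accuracy, so diffraction should support the choice before he orders.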